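When you delete a noncoding locus to learn whether it regulates nearby genes, the deletion itself can create extended transcripts that reach those genes. Gene count tables hide this readthrough, so a neighbor's change can be mistaken for evidence of lost regulation.

In mouse embryos with a two-exon Hotair deletion, transcription continues past its normal ends on both strands. A normally short RNA on the strand opposite Hotair extends to the divergent neighbor, Hoxc11, whose RNA rises modestly in some tissues. Divergent orientation therefore does not guarantee protection.

The transcripts probably lengthen because the deletion removes their termination signals while sparing unannotated promoters. Readthrough on Hoxc11's strand is one possible explanation for its gain. Losing a DNA element or a local action of Hotair could instead affect the gene's own promoter.

Before interpreting a neighbor's change, check the whole interval:

1. Plot strand-specific, uniquely mapped RNA-seq coverage through both flanking genes in wild type and mutant, using a tissue where the neighbor changes.

2. Locate starts and ends on both strands from the wild-type coverage, including weak, unannotated RNAs. Flag transcripts that start outside the deleted segment and end inside it. In the mutant, see whether they fall to background before reaching the neighbor.

3. Compare strand-specific counts between genotypes in windows present in both alleles, especially between each breakpoint and its neighbor.

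4. Check continuity by assembling mutant reads de novo, then confirm with strand-specific RT-PCR or long reads that the transcript crosses the deletion and reaches the neighbor.

Hotair lies in a gene-dense cluster. Don't assume that readthrough carries over to other alleles, gene-sparse loci or cultured cells; check there first. Keep in mind that polyA libraries can miss unstable or non-polyadenylated extensions.

Ordinary gene counts still measure genes far beyond the reach of readthrough, and zero signal over the deleted exons still shows that the annotated RNA is gone. A comparison with wild type is also enough to report what the allele does, provided you control for staging, dissection and linked genetic background. Those controls matter, as Hotair mutants show expression differences even in tissues that normally lack detectable Hotair.

If a sufficiently sensitive check shows no extension, readthrough is an unlikely explanation. If mutant-only transcription reaches the neighbor, treat it as a candidate cause. The first thing to try is then to restore a terminator and see whether the extension and the neighbor's change both disappear. Meanwhile, report the change as an effect of this allele and leave the locus's normal function unresolved.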